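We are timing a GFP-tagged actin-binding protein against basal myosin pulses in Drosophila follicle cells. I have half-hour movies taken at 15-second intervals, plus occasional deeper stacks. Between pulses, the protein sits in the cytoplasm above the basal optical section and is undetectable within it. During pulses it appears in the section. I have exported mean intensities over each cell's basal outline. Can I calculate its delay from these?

Yes, those means are suitable. Cell-wide averaging fails when a protein already in the imaged plane moves from one part to another, as myosin phosphatase does, so that local gains are offset by losses inside the same outline. Your protein is absent from the section between pulses and enters from deeper cytoplasm. There is no basal pool to lose signal, and each arrival raises the mean.

Go ahead with the exported traces. Correct both channels for bleaching and normalize each to its average. Estimate the period from the first autocorrelation peak away from zero, then calculate corr[myosin(t), GFP(t + τ)] for lags within half a period on either side. The highest peak gives the delay, and a positive value means your protein follows myosin. Multiply delay / period by 360° if you want a phase.

Calculate this per cell and summarize by egg chamber, treating delays shorter than your 15-second interval cautiously. As with any single-section movie, an inert fluorophore will show whether focus shifts or contraction contribute to the brightness changes.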